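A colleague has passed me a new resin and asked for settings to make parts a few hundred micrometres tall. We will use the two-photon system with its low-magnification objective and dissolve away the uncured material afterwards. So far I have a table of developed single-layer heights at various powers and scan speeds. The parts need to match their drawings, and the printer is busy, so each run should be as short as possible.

What stands out is that every height in this table belongs to a lone layer. Nothing here tells me whether a joint between layers survives the solvent. I could choose a spacing s just below the height h and predict (N − 1)s + h for N layers, but that spacing might be about five times too large. The parts could then develop undersized, crooked or not at all. Perhaps only the core of each long voxel crosslinks firmly, although that explanation is an inference.

My settings therefore have to come from developed stacks.

1. I'll use the table to select powers and speeds that survive development. Merely seeing a feature after writing doesn't count.
2. I'll print blocks of realistic height, say 100 × 100 × 300 µm, varying spacing against power at several speeds. Line spacing and substrate treatment will match production.
3. I'll take the sweep below a tenth of the single-layer estimate. If that estimate is 150 µm, I'll cover 10–100 µm in 10 µm increments. This matters most, because a narrow sweep could miss every usable value.
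4. I'll develop the blocks exactly like real parts and obtain side views by two-photon fluorescence. I'll note survival and shape, then plot measured height over design height against spacing.
5. Where blocks fail at an exposure that lone layers tolerate, I'll bring the layers closer. More power can add height without making a stack sound, and slowing down is unlikely to help. Intact but overly tall blocks will point to overcuring.
6. I'll select the widest spacing that dependably gives whole blocks near design height. Then I'll shorten the run by increasing scan speed, checking that they still hold.
7. Finally, I'll image a real part before and after development.

The fivefold figure has a narrow basis, so it only tells me where to look. A different resin, developer or objective will mean calibrating again.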